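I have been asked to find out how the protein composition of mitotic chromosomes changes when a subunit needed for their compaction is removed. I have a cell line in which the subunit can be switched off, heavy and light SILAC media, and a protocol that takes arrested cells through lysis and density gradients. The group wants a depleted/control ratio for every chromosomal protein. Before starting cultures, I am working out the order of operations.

Above all, I must purify the two sets of chromosomes separately and combine them by DNA mass. Mixing equal cell numbers at harvest would cancel handling losses only if both sets survived equally well. Poorly compacted chromosomes may be fragile, and even in a shared tube I could lose about half of them relative to the control. All their proteins would then look depleted.

I cannot count on histone normalization to repair that. Co-purifying proteins may not follow chromosome yield, so doubling every ratio could make unchanged background look enriched.

My order of work will be as follows.

1. I will choose a depletion time that still gives about 80% mitotic cells, accepting partial depletion to limit contaminating nuclei.
2. I will isolate heavy and light chromosomes apart under identical conditions, pooling about three preparations of each and growing extra depleted cells.
3. I will measure each pool's DNA with PicoGreen, within its linear range, before adding SDS sample buffer.
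4. I will pick a DNA mass m that the smaller pool can supply, take volume m/c from each pool of concentration c, and process the mixture as one sample.
5. I will check that all core histone ratios are near one, then report log2(R_protein/R_H4), where R is depleted/control.

If the histones are still unequal, I need to recheck the DNA assay and consider a real change before using H4. Lower DNA yield per mitotic cell with unchanged micrococcal nuclease ladders would point to poor recovery. After normalization, the subunit's partners should fall selectively.

Separate isolations carry separate errors, so small changes must recur in independent pools. The fragility explanation is an inference from condensin depletion in one cell line, which makes pilot yields worth measuring here. Since I will see only surviving chromosomes, I will also image key proteins in intact cells.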